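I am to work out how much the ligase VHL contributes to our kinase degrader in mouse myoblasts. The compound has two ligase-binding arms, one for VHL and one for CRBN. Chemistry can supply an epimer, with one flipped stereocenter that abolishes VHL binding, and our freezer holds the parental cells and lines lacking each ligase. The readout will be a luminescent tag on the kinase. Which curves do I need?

I should test the unchanged degrader in cells with and without VHL. Switching to the epimer can alter more than VHL binding. In HEK293 cells, the epimer of the VHL/CRBN degrader AB3067 removes BRD4 more potently than its parent, although losing VHL costs the parent tens of times in potency. I don't know whether our compound does this in myoblasts, but if so, I would dismiss an arm that matters.

I'll dose the parental line and both knockouts with threefold dilutions spanning 5 pM to 3 µM and follow the kinase for 24 hours. Dividing the half-maximal degradation concentration in the VHL knockout by the parental value gives my potency shift. I'll compare maximal rates too, and put VHL back if possible to exclude a clonal quirk.

The epimer goes on the same plates. Without VHL, both compounds have only CRBN to use, so their curves must overlay before I trust their comparison in parental cells. If they separate, I'll drop that comparison and report the unchanged compound's shift.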